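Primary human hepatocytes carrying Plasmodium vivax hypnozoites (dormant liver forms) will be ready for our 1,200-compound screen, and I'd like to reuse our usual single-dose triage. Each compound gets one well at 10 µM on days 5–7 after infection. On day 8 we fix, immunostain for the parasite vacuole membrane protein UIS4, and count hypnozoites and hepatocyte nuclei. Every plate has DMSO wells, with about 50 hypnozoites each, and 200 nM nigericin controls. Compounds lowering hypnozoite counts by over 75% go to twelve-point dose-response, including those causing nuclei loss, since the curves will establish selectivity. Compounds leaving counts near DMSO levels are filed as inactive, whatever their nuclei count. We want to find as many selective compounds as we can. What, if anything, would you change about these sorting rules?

With about 50 hypnozoites per well, counting noise is roughly ±7, and the cutoff is about 12. Even with extra well-to-well variation, a compound removing 90% should rarely look like DMSO, so single wells are adequate for strong effects. Toxic compounds could lower counts just by detaching hepatocytes, but the curves will expose those.

The irreversible decision is filing a compound as inactive, so I need to know whether an unchanged count means living parasites. UIS4 staining shows only that a vacuole membrane remains. To score as a hit, a parasite must both die and disappear within the three days between first dose and fixation. Nigericin shows that this can happen, though slower compounds could be missed. That is a limit of the schedule which no sorting rule can repair.

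What does the clearing? Presumably much of it falls to the living hepatocyte, through lysosomal degradation. A compound that poisons the host quickly at 10 µM could halt that process, leaving stainable vacuoles in attached, dying cells. If it kills hypnozoites at 0.1 µM and hepatocytes at 5 µM, it is fiftyfold selective, yet could show a normal count at the only dose tested. Its curve would be bell-shaped, and nigericin at 200 nM wouldn't warn me.

The nuclei count helps here. If half the hepatocytes vanish, I'd expect about 25 hypnozoites from host loss alone. Finding 50 suggests either persisting remnants or preferential survival of infected cells, and neither establishes inactivity at lower doses. Many such compounds will simply be toxic, but even if they make up 5% of the library, that is only 60 extra curves.

I'd keep the hit rule and file compounds as inactive only when both hypnozoite and nuclei counts are near DMSO levels. Those with clear nuclei loss should go to the twelve-point dose-response whatever their hypnozoite count, with curves inspected for activity below the toxic range.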